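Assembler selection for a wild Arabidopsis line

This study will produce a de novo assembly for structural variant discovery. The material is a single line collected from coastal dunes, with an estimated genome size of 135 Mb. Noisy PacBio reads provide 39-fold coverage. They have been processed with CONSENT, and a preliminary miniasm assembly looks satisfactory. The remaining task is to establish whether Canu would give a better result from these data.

The reads were corrected outside Canu, which matters at this genome size. Despite suiting miniasm, they could cost Canu over ninety percent of its NGA50 and about a third of its assembly length. We will therefore run Canu from the uncorrected reads.

Because precorrection may fragment miniasm assemblies as well, we will add a polished, raw-read miniasm assembly.

Supporting evidence is sparse, and small or simulated benchmarks can obscure losses and invert rankings. Selection will use our complete real dataset, comparing NGA50, base accuracy and recovered length against 135 Mb.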